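Dear student,

A pharmacologist who sees a drug travelling in an albumin-sized plasma peak naturally assumes that albumin carries it. With one fatty-acid-linked oligonucleotide, though, the peak can remain when albumin is absent, possibly because rarer proteins of much the same size grip the drug tightly.

Something comparable troubles searches for DNA that cuts itself. Leftover salt makes certain uncut strands curl up and keep pace with the cleaved product on a gel, exaggerating activity. In both fields, arriving at the expected place is mistaken for being the expected thing. That brings me to your project.

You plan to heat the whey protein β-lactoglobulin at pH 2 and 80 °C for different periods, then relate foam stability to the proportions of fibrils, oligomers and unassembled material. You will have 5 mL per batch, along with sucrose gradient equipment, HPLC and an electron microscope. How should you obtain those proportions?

If you relied on a gradient alone, its bottom layer would be your albumin peak, with fibrils the presumed occupant. Compact oligomers might get there as folded DNA gets to the product band, and you would attribute their foaming effects to fibrils. I can only suspect this for whey protein. With γ-synuclein, however, dense oligomers can reach the same 50% sucrose layer as fibrils, yet resist pelleting in plain buffer.

So begin with 100,000g for 30 minutes without sucrose, and measure fibrils as the protein removed from solution. Check that this clears a preformed β-lactoglobulin fibril control, spinning longer if necessary, and that your pellets look fibrillar. Then run each supernatant through 10–50% sucrose at 113,000g for 4 hours beside unheated protein. Count deeper material as oligomer, provided the microscope shows it free of fibrils.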